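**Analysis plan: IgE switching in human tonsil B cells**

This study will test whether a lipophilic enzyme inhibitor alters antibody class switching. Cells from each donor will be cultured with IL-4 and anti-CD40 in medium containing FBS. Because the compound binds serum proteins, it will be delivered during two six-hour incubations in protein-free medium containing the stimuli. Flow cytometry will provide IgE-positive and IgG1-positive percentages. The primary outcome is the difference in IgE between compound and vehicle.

We will first establish whether the delivery medium itself lowers IgE. In mouse cultures, glucocorticoids in FBS support IgE switching, and two such interruptions reduce it while largely sparing IgG1. Transfer to human cells cannot be assumed, so we will test this directly and will not accept normal IgG1 as validation.

Each donor's cells will receive continuous serum (C), unsupplemented incubations (U), or incubations with dexamethasone (S) at several doses around 100 ng/mL, the mouse starting dose. Washes and solvent will match, and all cells will return to serum afterward. Receptor-bound IgE will be removed before intracellular staining.

If IgE is consistently lower in U than in C, we will calculate recovery as (S − U)/(C − U) and select the dose closest to one. If C and U agree, the ratio is uninformative and we will omit the steroid. If a loss occurs without rescue, we will reconsider the delivery medium.

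The primary analysis will compare compound and vehicle within donors at the same steroid dose. Steroid-free pairs will help show whether any inhibition depends on the supplement.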